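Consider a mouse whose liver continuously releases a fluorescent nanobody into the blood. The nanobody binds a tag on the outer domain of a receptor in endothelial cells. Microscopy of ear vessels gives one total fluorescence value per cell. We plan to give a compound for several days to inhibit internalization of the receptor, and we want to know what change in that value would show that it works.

Start by following the label. Let S be surface fluorescence and k the internalization rate constant. Fluorescence enters the cell at rate kS. Internal fluorescence I disappears at rate I/T, where T is its effective lifetime after allowing for quenching, degradation and recycling. Thus dI/dt = kS − I/T.

At steady state, I = kTS, so the total is S(1 + kT). Acidity and proteolysis shorten T without making it zero. Whenever kT exceeds one, most light comes from receptor that has already left the surface.

After a complete block, once the old internal signal has decayed, only the new surface signal S′ remains. The cell dims unless S′/S reaches 1 + kT. If kT were 4 and surface receptor doubled, the total would fall from 5S to 2S. Demanding brighter cells would reject a working compound.

Therefore, first estimate kT as I/S in untreated mice. Divide summed punctate by diffuse fluorescence, verifying with endosome markers that the puncta are internal. A large ratio predicts dimming with fewer puncta, while a small one allows brightening. This model is simplified, so measure both outcomes and check receptor expression and nanobody supply.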